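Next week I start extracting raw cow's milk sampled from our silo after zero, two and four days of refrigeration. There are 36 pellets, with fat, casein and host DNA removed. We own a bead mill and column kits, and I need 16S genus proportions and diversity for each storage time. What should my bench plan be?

Digest before you beat, using lysozyme with mutanolysin at 37 °C and then proteinase K at 55 °C, for 30 minutes each. Otherwise Staphylococcus, Streptococcus and Shannon diversity can read low despite normal amplicon yields. Follow with ten minutes at 70 °C, beads and the column.

Set the mill by testing gentle and hard runs on a digested whole-cell standard containing those genera, Corynebacterium and Gram-negatives. Use whichever lands closest to the known mixture, since force does not guarantee accuracy. Experience elsewhere is mixed, so confirm the enzymes' effect on split silo samples.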